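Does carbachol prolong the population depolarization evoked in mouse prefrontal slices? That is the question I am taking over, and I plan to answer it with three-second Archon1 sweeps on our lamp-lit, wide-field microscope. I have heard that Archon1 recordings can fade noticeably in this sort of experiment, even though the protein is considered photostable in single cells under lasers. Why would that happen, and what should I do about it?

The fading is real in at least one such setup, roughly 4–5% in three seconds, but its cause is unsettled. Bleaching is possible, as are declining tissue autofluorescence and a drifting lamp. I can correct it without knowing which. Both before and during carbachol, I'll take two sweeps without shocks, matched to the evoked sweep in field, exposure and length. I'll subtract the first from the evoked sweep, then from the second to see how much error survives. Unless the drug's apparent prolongation is far bigger than that error, I'll check it by patching before reporting it.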